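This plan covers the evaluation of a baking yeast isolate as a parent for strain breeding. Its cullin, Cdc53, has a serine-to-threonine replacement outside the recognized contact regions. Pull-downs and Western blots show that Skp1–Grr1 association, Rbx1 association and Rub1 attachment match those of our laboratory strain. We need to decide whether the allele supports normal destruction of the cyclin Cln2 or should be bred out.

The decision will turn on Cln2 capture and dependence on the ligase. Small scaffold changes can spare assembly yet hinder substrate binding, although evidence is scant and may not extend to yeast.

We will compare Cln2 recovered per unit of precipitated Grr1 with each equally expressed allele, leveling inputs by short proteasome inhibition in drug-sensitized cells. We will also acutely deplete Cdc53 and Grr1 separately in the isolate and several reference strains, matched for cell-cycle stage. Weaker capture, or Cln2 that rises only in the references after confirmed depletion, will prevent acceptance of the allele as neutral.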